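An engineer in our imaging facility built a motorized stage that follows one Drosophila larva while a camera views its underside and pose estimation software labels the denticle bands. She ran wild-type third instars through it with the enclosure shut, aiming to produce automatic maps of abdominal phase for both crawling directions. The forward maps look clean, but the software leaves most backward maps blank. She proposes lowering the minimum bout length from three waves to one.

Blank maps are what this rig should produce, since an undisturbed larva hardly ever strings three backward waves together. Better tracking cannot create those cycles, and accepting single waves would give poor estimates of frequency and coherence. She should keep the threshold and change how the animals are prepared.

Before loading each larva, she should encircle its thorax with one filament of dental floss, forward of the first abdominal denticle band. She should draw the knot down until it presses a shallow groove without breaking the skin, then cut the tails short. The loop remains on for the whole recording. Because the stimulus travels with the animal, it provokes trains of around 3–10 backward waves without anyone opening the enclosure. There is no validated tension, so she should watch for such trains under a dissecting microscope before committing to a batch.

The software should reject bent or asymmetric bouts and ignore thoracic landmarks. As a rough check, expect a period near two seconds and a lag near a tenth of a cycle per segment, similar in phase to isolated nerve cord activity. The maps should state that crawling was induced by constriction.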